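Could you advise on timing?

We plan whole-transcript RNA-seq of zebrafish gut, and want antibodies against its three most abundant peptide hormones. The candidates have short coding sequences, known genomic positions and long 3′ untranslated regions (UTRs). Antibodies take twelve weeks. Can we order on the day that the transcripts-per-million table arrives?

Your schedule rests on a figure with several contributors, and such figures exaggerate whichever one they are taken to represent. In binding gels, DNA freed by preventing precipitation can likewise be miscounted as release from a protein's binding site.

Here the extra contribution is UTR reads. For unknown reasons, they dominate some ant peptide genes, ranking scarce products highly. If your fish genes behave similarly, you could wait twelve weeks for the wrong antibody.

Allow time to rerank on coding coverage first. Check the coding boundaries, divide aligned coding bases by coding length, and normalise each sample. Then inspect the leaders' reads, and order against the best three whose mature peptide regions are well covered.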